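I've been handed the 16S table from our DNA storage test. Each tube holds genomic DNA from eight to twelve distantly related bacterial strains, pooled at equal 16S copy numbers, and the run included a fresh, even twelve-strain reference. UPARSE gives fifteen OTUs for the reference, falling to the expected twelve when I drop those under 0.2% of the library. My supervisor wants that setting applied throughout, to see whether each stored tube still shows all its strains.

Every tube is an even pool of at most twelve strains, so each member should sit near 8% or higher. Tuning a cutoff on a mock causes trouble when the samples are natural communities, whose many rare members get discarded with the noise. These tubes have no such rare members, and the reference represents them well. Three surplus OTUs give me no reason to change pipeline, either. I'll apply 0.2% to every library, match the survivors to each tube's strain list, and report any absences.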